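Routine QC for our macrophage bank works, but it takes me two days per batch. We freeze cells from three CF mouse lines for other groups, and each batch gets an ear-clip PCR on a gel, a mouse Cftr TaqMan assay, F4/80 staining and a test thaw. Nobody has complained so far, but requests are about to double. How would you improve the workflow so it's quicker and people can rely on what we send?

I'd move genotyping off the batch day and run the remaining QC on one thawed vial, so you test what people actually receive.

1. Make fewer, larger batches. QC effort scales with lot number, so this is your easiest way to absorb demand. Keep each mouse traceable, and test several lots together.

2. Genotype at weaning, ideally through a commercial service. Confirm identity on a crude lysate of the thawed cells with allele-specific qPCR covering all three lines, which replaces the gel and catches swaps during culture.

3. Check whether any line is gut-corrected with FABP-hCFTR. Despite its intestinal promoter, this human transgene is expressed in macrophages, and your mouse TaqMan will miss it. For any line carrying human CFTR, add transgene genotyping and human CFTR RT-qPCR on DNase-treated RNA, with a no-RT control. If positive, label the cells as expressing human CFTR, tell past recipients that it may mask a CF phenotype, and offer a transgene-free line.

4. Reserve expression assays for qualifying each line and checking it after breeding or protocol changes. Cftr is near the detection limit in macrophages, and F508del or G551D lines still make transcript, so it is a weak batch test.

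5. Combine the thaw and staining. Count viable cells, rest them overnight on non-treated plastic, then run F4/80, CD11b and a viability dye in one flow tube. Save medium for mycoplasma PCR on the same day.

6. Fix release criteria. Reasonable starting points are at least 80% viability, at least 90% double-positive cells, the correct genotype and no contamination. Set a recovery threshold from your past batches.

Expect roughly half a day of hands-on work, split around the overnight rest. Run both workflows on two or three batches before switching. If new genotyping qPCR assays aren't worth setting up at your volume, batching the existing PCRs on one gel still saves time.

Send a one-page certificate with the results, exact allele, transgenes, background and thawing protocol, and keep two vials per lot for troubleshooting. Ask recipients for their recovery figures too, since people often blame a poor thaw on themselves.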